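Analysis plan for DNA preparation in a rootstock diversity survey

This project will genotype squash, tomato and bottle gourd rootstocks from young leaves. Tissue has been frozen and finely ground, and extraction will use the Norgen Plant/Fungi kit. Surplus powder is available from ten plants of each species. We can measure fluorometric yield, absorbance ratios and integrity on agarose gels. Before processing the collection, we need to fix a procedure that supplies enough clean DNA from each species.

The primary comparison will be unheated versus standard lysis. Simply adopting 65°C could sacrifice DNA, because heat can depress recovery from eudicot crops with this CTAB kit, possibly through contaminants that weaken column binding.

Each surplus powder will supply two equal portions of at most 100 mg. One will lyse at about 25°C and the other at 65°C, both for ten minutes, with otherwise identical handling.

Fold change will be exp(mean(ln(unheated yield / heated yield))), calculated within each species because pooling could mask a reversal. Log ratios will undergo a two-sided Wilcoxon signed-rank test. All ten pairs will be used, since five cannot reach significance at 0.05.

We will select room temperature wherever it raises yield while preserving a high-molecular-weight band and acceptable purity, aiming for A260/A230 of 2.0–2.2. Dilution planning will allow for roughly triple the DNA in squash and 1.5 times in tomato. Those expectations rest on one laboratory's experience and do not cover bottle gourd. Final normalization will therefore use each eluate's measured concentration.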